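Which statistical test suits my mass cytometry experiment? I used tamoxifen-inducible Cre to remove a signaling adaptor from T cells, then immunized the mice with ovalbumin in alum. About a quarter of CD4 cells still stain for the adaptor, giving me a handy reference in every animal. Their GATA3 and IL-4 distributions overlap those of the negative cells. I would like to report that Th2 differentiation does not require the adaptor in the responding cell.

No test on those two populations alone can support that claim. Developing Th2 cells depend on one another's IL-4, so disabling three quarters of them may leave the rest without an inducing signal. Inducible deletion and metal-tagged antibodies do not change this.

Run identically immunized, tamoxifen-treated control mice. If your adaptor-positive cells respond as well as theirs, your reference is useful. If they fall short, you need mixed marrow chimeras to restore the response.

Give irradiated CD45.1 recipients a 1:1 mixture of CD45.2 mutant and CD45.1/CD45.2 control marrow. Allow eight weeks or more, give tamoxifen, and immunize. The competent fraction should be one minus the product of mutant share and deletion efficiency, or 1 − 0.5 × 0.75 = 62.5%.

Exclude recipient cells, then run a paired test on GATA3+ IL-4+ frequency in adaptor-negative mutant cells versus control donor cells. A deficit beside vigorous controls is intrinsic, whereas two normal responses would support your claim. If both donors do badly, repeat with a smaller mutant share. No universal mixing ratio is established, so include control-only chimeras as your benchmark.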